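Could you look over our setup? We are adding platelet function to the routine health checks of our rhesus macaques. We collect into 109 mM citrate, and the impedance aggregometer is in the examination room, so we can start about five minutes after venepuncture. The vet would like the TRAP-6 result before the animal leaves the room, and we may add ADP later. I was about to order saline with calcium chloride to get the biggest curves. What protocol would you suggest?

Your five-minute start should decide the diluent, and I would begin with plain saline. In human citrated blood, calcium boosts aggregation once the sample has rested. At five minutes, though, the TRAP response with calcium is down by around 30%, while the response in saline is already complete. Saline then appears to give the bigger curve. The mechanism is unknown, and the evidence is thin and comes from healthy people, so you will need to test this in macaques.

1. Fix the delay first. Time a few real examinations to confirm that five minutes is achievable, and write down the draw and test times for every tube.

2. For that immediate TRAP test, prepare 154 mM NaCl (9.0 g/L) without calcium. If the vet can accept a later answer, I would prefer a fixed delay between 30 and 120 minutes, using the same saline with 3 mM CaCl₂.

3. Mix 300 µL of warm diluent with 300 µL of blood and incubate for three minutes at 37 °C. Add 20 µL of 1 mM TRAP-6, giving 32 µM, and record the area under the curve for six minutes. This is the human dose, so confirm that your animals respond well to it.

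4. Before committing, split blood from several animals and run both diluents side by side at five minutes and again at 30. At each time, subtract each animal's calcium result from its saline result and calculate the mean difference with its confidence interval. A positive difference early and a negative one later would support the reversal. If your real delay is nearer 15 minutes, compare them there, because the crossover point is unknown.

5. When you add ADP, hold that blood for 30 minutes. Early human ADP responses are depressed in either diluent.

6. Build your colony's normal range using the exact tube, diluent, agonist and delay that you adopt.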